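"No signal, so the enzyme is dead" is a hasty reading of the isotope exchange screen for amino acid activation. Label appears only if the reaction also runs backwards, which some working enzymes probably barely do. An assay that traps the forward product can reveal them. In general, a test with an extra requirement overlooks whatever fails that requirement.

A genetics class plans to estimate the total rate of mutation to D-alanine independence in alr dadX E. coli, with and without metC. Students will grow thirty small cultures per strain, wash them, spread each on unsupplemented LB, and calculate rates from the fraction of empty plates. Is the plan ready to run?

Match the parts:

| Enzyme screen | Class experiment |
|---|---|
| Activating an amino acid | Bypassing the need for D-alanine |
| Also running backwards | Also staying intact on LB |
| Silent but active enzyme | Mutant that leaves no colony |
| Trapping assay | Gentler agar |

D-alanine is a wall component, and mutants with a meagre supply probably burst. Some empty plates will therefore have received mutants, and the rates will be too low.

The plan needs a second medium. Osmoprotective agar recovers roughly tenfold more escapees, and the drop seen on LB after deleting metC may vanish there, so no fixed correction will do. Mix equal volumes of separately autoclaved 75 g/L brain-heart infusion with 20 g/L agar, and 200 g/L sucrose with 10 mM magnesium sulfate. Grow matched culture sets for both media, wait for late colonies, and compare the strains within each medium.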